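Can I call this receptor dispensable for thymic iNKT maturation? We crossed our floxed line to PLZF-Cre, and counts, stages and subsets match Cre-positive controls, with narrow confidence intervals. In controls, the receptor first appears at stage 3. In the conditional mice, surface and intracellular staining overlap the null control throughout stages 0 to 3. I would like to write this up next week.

Best answer: Normal counts arise either when cells can do without a protein or when they still have it at the step that needs it. The second possibility matters with PLZF-Cre, which can excise late, miss cells and leave previously made receptor behind. Your staining rules that out. The receptor normally appears only at stage 3, and your mutants have none detectable at any stage. Go ahead with the usual comparison, report the differences with their confidence intervals, and conclude that the receptor is dispensable for thymic iNKT maturation under your conditions.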